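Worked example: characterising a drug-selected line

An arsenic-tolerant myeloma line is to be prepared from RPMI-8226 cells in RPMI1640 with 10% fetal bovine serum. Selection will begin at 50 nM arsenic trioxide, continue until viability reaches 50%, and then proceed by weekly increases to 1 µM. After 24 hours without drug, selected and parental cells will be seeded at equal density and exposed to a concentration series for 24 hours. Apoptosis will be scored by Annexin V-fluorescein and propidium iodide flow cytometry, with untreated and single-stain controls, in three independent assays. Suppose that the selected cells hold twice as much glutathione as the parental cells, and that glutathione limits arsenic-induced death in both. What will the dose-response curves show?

Your arsenic trioxide dissolves as arsenite, which enters cells largely through aquaglyceroporins. Inside, it can bind protein thiols and promote death, or be bound by glutathione and exported. Glutathione also buffers the resulting oxidative stress. With twice the pool, the selected cells should need more external arsenic to reach the same injury. At equal seeding density, the medium is a large enough reservoir that neither line should appreciably deplete the dose.

Arsenic left over from selection could add to the challenge, but 24 hours without drug allows much of it to leave. Glutathione could also decline during that interval. It would have to fall nearly to the parental level to erase its benefit, and your premise is that the twofold difference holds. Weeks of culture could likewise shift sensitivity independently of selection, but drift would have to oppose and match the protection to cancel it, which is unlikely. A passage-matched parental culture would help establish where the difference came from, without changing the prediction.

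Injured cells then expose phosphatidylserine, become Annexin V-positive, and later admit propidium iodide or fragment. Cells could be left behind on the plastic, discarded with the supernatant or gated out as debris. RPMI-8226 is partly adherent, so collect both fractions and count early and late Annexin-positive cells together. Fragmentation over 24 hours should mainly affect the highest doses, and would tend to narrow the gap without reversing it.

You should see the selected line's apoptosis curve shifted to the right, with less death at intermediate concentrations and a higher half-maximal concentration. The curves should be close at low doses and may converge when high doses overwhelm both lines. The shift need not be twofold, since uptake, export and apoptotic threshold also matter. Extend the series well above 1 µM, roughly into the tens of micromolar, to capture both curves at 24 hours.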